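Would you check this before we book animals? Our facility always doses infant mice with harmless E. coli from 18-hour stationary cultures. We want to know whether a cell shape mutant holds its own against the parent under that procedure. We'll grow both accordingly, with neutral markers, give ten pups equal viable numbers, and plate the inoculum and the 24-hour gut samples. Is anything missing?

I paused over the single culture age, because the state cells reach before an assay can influence how they fare in it. Some shape mutants regain a normal appearance in stationary phase, and can colonize far better from overnight cultures than from growing ones. A claim that the gene matters little would therefore require both.

The mistake arises when a result from one starting state is extended to others. Your question concerns a procedure that always uses stationary cells, so any advantage they give the mutant belongs in your answer.

Go ahead as written. Calculate each pup's competitive index from its recovered ratio and the plated inoculum ratio, take the geometric mean, and state that it describes 24-hour colonization after stationary-phase dosing.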